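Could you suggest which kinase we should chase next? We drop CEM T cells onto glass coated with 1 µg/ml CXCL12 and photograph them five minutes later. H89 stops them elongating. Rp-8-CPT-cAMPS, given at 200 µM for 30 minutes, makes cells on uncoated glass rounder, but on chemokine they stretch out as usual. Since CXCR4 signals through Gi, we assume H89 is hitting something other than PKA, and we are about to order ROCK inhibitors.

Hold the order and try less CXCL12. Rounding on uncoated glass suggests that your Rp compound gets in and works. It competes with cAMP, however, so strong stimulation may overwhelm it while leaving H89, which competes with ATP, effective. Despite Gi coupling, CXCL12 quickly raises cAMP in CEM cells, at least partly through calcium.

1. Keep the antagonist treatment unchanged and coat at 1, 0.5 and 0.3 µg/ml. This is the decisive experiment. Use a reduced dose at which vehicle cells still clearly elongate.
2. Calculate roundness as 4 × area/(π × major axis²), and compare each treatment's change from its own uncoated baseline.
3. Image cAMP and PKA biosensors every ten seconds after adding soluble chemokine.
4. At full coating strength, compare cell-permeant Ht31 (20 µM, one hour), which disrupts PKA anchoring, with its inactive control.

PKA contributes if it activates before elongation, the antagonist works on weaker coatings and Ht31 agrees. Report both doses. Competition remains an inference, so check whether PKA escapes inhibition at high CXCL12. Turn to ROCK if cells elongate while PKA stays suppressed.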